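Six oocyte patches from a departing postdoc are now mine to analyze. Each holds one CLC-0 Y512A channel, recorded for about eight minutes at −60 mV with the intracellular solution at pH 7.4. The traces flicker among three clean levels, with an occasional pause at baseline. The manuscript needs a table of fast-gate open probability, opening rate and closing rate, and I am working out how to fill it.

My first thought was to snip out the pauses and count everything else. But Y512A still closes its slow gate roughly once a second under these conditions, and some closures fall below 200 ms, merging with the tail of the 10 ms fast closures. If leftovers filled a tenth of my analyzed time, a true Po of 0.6 would read 0.54, and the opening rate would be about 20% low.

I will view a 5 Hz copy to see the slow closures and idealize a 100 Hz copy. The initial slope of the cumulative zero-current dwell distribution on semilog axes gives τ₀. Every zero-current event beyond 5τ₀, around 50 ms, comes out whole, along with the steps into and out of it.

With the surviving level times T and transition counts N, I get Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁).

I will report the time excluded and try cutoffs from 4τ₀ to 10τ₀. If N₁₂/T₁ still clearly exceeds α, I need a model with inactivated states.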